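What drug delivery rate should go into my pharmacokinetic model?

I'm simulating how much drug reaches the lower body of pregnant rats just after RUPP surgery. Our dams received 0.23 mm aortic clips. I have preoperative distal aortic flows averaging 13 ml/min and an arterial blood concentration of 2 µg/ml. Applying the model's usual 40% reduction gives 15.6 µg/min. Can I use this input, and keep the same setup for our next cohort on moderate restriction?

Your estimate is probably about four times too high. That clip almost closes the aorta initially, cutting flow by around 85%, so delivery is nearer 13 × 0.15 × 2, or 4 µg/min. Evidence for that percentage is sparse, so verify it. In steadily anesthetized pilot dams, take distal flow probe readings for ten minutes before placement and five after, then multiply the clipped flow by concentration.

Label the existing cohort severely restricted. For a 35–40% acute reduction next time, begin around 0.43 mm and adjust gradually until 100 × (1 − after/before) lands in range.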